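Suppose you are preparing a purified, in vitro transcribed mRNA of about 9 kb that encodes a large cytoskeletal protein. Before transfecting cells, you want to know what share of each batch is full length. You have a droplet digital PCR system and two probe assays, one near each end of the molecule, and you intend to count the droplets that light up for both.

Most people would first make cDNA in a tube with oligo(dT) or random hexamers, then partition it. At this length, that can undercount intact RNA by half or more, because ends that are missed or separated are scored as fragments.

Start instead with one-step RT-ddPCR, which reverse transcribes inside droplets and can nearly match electrophoresis for two regions. Correct for chance sharing by calculating λ = −ln(fraction of negative droplets) three times, using droplets lacking the 5′ signal, lacking the 3′ signal and lacking both. Add the first two values and subtract the third to obtain linked copies per droplet. Divide by the mean of the first two for the intact fraction.

One-step can also miss regions, and results differ between laboratories. Therefore, run replicates of a nearly intact synthetic standard with the same target spacing, well below 20% positive droplets, alongside a control without reverse transcriptase. If the result falls far below electrophoresis, recheck the standard for damaged ends, then change the workflow and retest. If they agree, measure your batches.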